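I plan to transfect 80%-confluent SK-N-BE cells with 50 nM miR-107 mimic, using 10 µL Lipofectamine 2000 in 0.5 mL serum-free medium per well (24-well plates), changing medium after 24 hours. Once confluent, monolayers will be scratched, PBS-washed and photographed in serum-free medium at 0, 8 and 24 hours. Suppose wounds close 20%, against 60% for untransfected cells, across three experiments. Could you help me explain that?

Let's start with what a scratch assay relies on. It works best with firmly attached fibroblast or epithelial sheets that stay healthy through scraping, washing and a day without serum. Only then can we read an open gap as slow migration. SK-N-BE neuroblastoma cultures can clump and attach fairly loosely, so we need to ask what condition ours will be in when we scratch them.

Now we write up the dose. A usual small-RNA transfection in a 24-well plate takes roughly 1 to 1.5 µL of Lipofectamine 2000. We have 10 µL for just 25 pmol of mimic, around seven to ten times the usual amount, left on for 24 hours without serum. Excess cationic lipid damages membranes and causes rounding, detachment and death. Could that cut closure from 60% to 20%? At this dose, it easily could. Waiting for confluence allows some recovery, but we would then be starving the survivors again, possibly days later than the controls, and comparing them with cells that never met lipid. Three experiments would simply reproduce that difference.

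We also have 50 nM double-stranded RNA, which can compete for the silencing machinery or provoke stress regardless of its intended targets. That is probably a smaller effect than the lipid, but untransfected cells cannot control for it either.

So our likeliest explanation is that transfection injury accounts for much of the slowing. miR-107 may contribute, but these numbers cannot show it. We should titrate the lipid over about 0.5 to 1.5 µL, restore complete medium after 4 to 6 hours, and include lipid-only wells and a negative-control mimic at the same concentration. We then scratch equally confluent wells at the same time, checking viability and cell number at 0 and 24 hours. If miR-107 still slows closure against the control mimic in equally healthy, equally dense sheets, we can start explaining an effect on migration.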